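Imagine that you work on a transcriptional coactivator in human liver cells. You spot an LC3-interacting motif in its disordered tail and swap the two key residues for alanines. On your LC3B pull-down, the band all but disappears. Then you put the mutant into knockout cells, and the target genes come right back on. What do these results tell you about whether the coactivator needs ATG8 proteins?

Results like these can arise when a mutation disrupts LC3B binding but spares other ATG8 paralogs, which carry on the work. So you cannot yet claim independence. Alongside the alanine mutant, delete the core and its C-terminal flank, roughly −1 through +8 from the aromatic residue. Compare both with wild type against all three LC3s and all three GABARAPs. Only a mutant that binds every original partner poorly counts as binding-deficient. Then ask whether rescue tracks binding. Those boundaries come from just one protein, and if two alanines suffice, use them.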